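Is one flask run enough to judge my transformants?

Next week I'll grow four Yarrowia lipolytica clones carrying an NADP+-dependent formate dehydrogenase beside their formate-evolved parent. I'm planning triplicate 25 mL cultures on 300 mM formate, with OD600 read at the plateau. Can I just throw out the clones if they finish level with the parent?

**Best answer:** First run every strain with and without 10 mg/L butylated hydroxytoluene (BHT), matching the solvent. Oxidative stress masks this enzyme's benefit in evolved Yarrowia: it adds nothing alone, yet roughly doubles final OD with BHT, which doesn't help the parent. Whether extra NADPH causes the stress is unsettled. Labs disagree on which way it moves reactive oxygen species, so measure those in your strains, including any later combinations. If your clones lead only when protected, keep them and overexpress the antioxidant gene SOD3 or GSR1.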